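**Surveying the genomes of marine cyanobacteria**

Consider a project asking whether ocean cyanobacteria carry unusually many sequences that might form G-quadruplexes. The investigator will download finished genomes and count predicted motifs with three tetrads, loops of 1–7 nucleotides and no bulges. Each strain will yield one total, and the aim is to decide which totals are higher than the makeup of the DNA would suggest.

An expected count depends on the scale at which composition is preserved. In oral bacteria, some four-fifths of enrichment calls made against a genome-wide dinucleotide null fail against a 1-kb local null. The pattern is not established in cyanobacteria, so check by calculating both.

Shuffle whole contigs with dinucleotides preserved, and separately apply that shuffle within non-overlapping 1-kb windows. Begin with 10–50 replicates of each, adding more if expected counts approach zero. Scan real and shuffled sequences alike. Compare the observed total with each mean by a one-sided Poisson test, correcting across genomes by the Benjamini–Hochberg procedure. Wherever an excess appears, list recurring motif sequences separately.

A changed verdict with little change in expectation is borderline. A local expectation that rises clearly toward the observed total shows dependence on scale, but leaves open whether diffuse G-rich background or repeats and clusters are responsible. It does not demonstrate chance origin, because the local null may absorb real signal.

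Publish both comparisons. Describe an excess that disappears locally as shared with neighboring sequence, and one that survives both as enrichment, with no claim of selection.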